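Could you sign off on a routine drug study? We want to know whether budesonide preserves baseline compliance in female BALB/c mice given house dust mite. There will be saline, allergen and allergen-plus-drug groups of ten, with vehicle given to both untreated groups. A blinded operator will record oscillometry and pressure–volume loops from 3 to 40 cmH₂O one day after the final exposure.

Most reviewers would ask about vehicle effects, but your controls cover those.

What stops me is that both readouts begin partway along the curve they are meant to describe. Such measurements ignore differences in what each sample holds at the outset, so unlike samples can look alike. Here, lungs at 3 cmH₂O probably start with unequal air volumes. The dust mite deficit is about 3% by oscillometry and 6% by your loop, against about 35% from degassed lungs. With almost no visible deficit to prevent, a useful drug could be dismissed.

Before running, make full-range compliance the primary outcome. After the other readings, degas terminally under deep anesthesia, with about five minutes of pure oxygen and five of occlusion. Ramp slowly to 40 cmH₂O, deflate to −10, and fit the deflation slope around 3–7 cmH₂O.

The drug's effect on this measure is unknown, so pilot the model for its deficit Δ and standard deviation SD. Then use about 16[SD/(fΔ)]² mice per group, where f is the fraction of the deficit you expect treatment to remove.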